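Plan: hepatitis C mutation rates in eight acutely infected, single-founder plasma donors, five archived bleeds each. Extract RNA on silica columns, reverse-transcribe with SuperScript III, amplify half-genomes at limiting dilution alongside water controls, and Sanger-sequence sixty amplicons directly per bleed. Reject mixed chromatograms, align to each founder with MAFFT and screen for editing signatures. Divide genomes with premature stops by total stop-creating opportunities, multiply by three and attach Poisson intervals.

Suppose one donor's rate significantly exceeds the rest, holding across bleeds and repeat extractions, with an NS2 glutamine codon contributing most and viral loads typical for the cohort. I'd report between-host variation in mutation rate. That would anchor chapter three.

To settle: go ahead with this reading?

Counting stops gives a mutation rate only if each stop genome is a fresh error that leaves no descendants. I picture a genome acquiring one in NS2. It can be packaged using proteins from intact neighbours, but alone in the next cell it cannot make its replicase, so its line should end. Such events should be scattered over many codons, which makes one dominant glutamine codon troubling.

Could that genome survive after all? Readthrough or help from a coinfecting intact virus might let it persist, so that one mutation is counted repeatedly across bleeds. Hepatitis C replication functions are not easily supplied by another genome, so I would not assume this, but an ordinary viral load does not exclude a minor dependent lineage.

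The RNA then passes through extraction and reverse transcription. A single C-to-U change turns either glutamine codon into a stop, and this founder's local sequence or folding could favour deamination or miscopying, in the liver or the tube. Direct sequencing at limiting dilution removes most PCR errors, but a SuperScript error is present in the starting cDNA and gives a clean chromatogram. A sequence-dependent error would recur in every bleed and extraction, so that consistency cannot establish a higher viral mutation rate.

Water controls address general carryover, and the editing screen addresses hypermutation, but neither explains an isolated hotspot. Multiplying by three is appropriate if opportunities are counted as individual substitutions. The Poisson intervals, however, would overstate the evidence if the counts share ancestry or one site behaves exceptionally.

I would not report between-host variation yet. I am fairly sure the excess risks reflecting one unusual site, though unsure of the mechanism. First, recalculate every donor's rate without that codon, keeping the claim only if an excess remains across many sites. Second, check the genomes carrying that stop for shared additional mutations across bleeds, which would suggest a persisting lineage that should count only once.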